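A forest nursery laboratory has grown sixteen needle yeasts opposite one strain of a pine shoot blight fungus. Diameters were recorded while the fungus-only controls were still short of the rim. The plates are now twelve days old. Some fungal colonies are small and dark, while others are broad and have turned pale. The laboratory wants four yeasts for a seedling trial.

The broad, pale colonies deserve attention, because fading can signal lysis after the fungus has expanded.

**Question 1. Why not choose the yeasts beside the four smallest colonies?**

Diameter records how far the fungus got, whether or not it remains alive. The small colonies may recover completely, and the broad ones may be dead. Choosing by size could thus lose most of the killers. Color is only a hint, so survival needs its own test.

**Question 2. How should the screen be completed?**

Use at least two pathogen strains, because a yeast can kill one and barely harm another, with three or more plates per pairing. Include the pathogen alone and beside a non-antagonistic isolate, which will itself reduce growth and sets the baseline. If filamentous candidates are added, also pair the pathogen with itself.

Before controls touch the rim, calculate inhibition as 100 × (C − T)/C, with C the diameter alone and T the diameter in coculture. Watch for paling, which may need about ten days.

Next comes the decisive step. Transfer an equal-sized plug of pathogen from every plate, dark or pale, treated or control, onto fresh medium. Keep the sampling position consistent and avoid the yeast. Wait for good control growth, about two weeks for a slow fungus. Calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests killing, and values near 100 indicate reversible suppression. Check replicate agreement and record what emerged, flagging yeast outgrowth because continued suppression can imitate death.

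**Question 3. Which yeasts should reach the seedlings?**

List both scores by strain. Prefer yeasts that abolish or sharply reduce regrowth of at least one strain and inhibit the rest beyond baseline. Fill the remaining places with other killers and the strongest reversible inhibitors. Verify identity and safety, as some killers are themselves plant pathogens.

No weighting is validated, and killing is not known to give better protection, so try both types, ideally against a natural, mixed pathogen population. Plates will also miss yeasts that act by inducing host resistance.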